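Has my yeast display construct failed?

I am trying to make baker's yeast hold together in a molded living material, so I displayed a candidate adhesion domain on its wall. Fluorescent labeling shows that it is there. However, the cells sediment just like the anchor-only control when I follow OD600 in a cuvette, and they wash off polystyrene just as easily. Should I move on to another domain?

First measure how well the cells stay together once compacted, as they will be in your material. Your cuvette tests whether free cells form flocs, and your wash tests their hold on plastic. A domain can do neither yet still slow the breakup of a packed mass.

Centrifuge equal volumes of density-matched cultures in identical tubes. Above all, keep the pellets whole under their supernatant, because mixing them up removes what you want to measure. Roll gently, starting at 33 rpm, and read OD600 from the upper liquid repeatedly over two hours. Multiply each time interval by the mean of its two readings and add the products. A smaller sum across three or more independent experiments indicates slower dispersal. Finish by resuspending fully to verify that total cell densities agree.

The evidence for this approach is limited and bacterial. For yeast, vary the spin and sampling until the control erodes gradually, and sample promptly because yeast sink quickly. Even a clear delay could partly reflect packing or adhesion to the tube.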